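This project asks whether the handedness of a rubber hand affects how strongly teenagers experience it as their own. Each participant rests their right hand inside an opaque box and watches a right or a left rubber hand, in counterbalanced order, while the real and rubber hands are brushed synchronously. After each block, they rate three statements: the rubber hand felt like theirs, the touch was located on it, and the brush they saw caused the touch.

We considered whether ownership and touch statements need separate primary analyses. That need arises when the real hand is visible beside the rubber one. People may then go on feeling touch on both hands with a wrong-sided model even as ownership falls, so a combined score can conceal the laterality effect.

Our participants' hands are inside an opaque box. This is the classic illusion, in which touch is felt mainly on the rubber hand, and our touch statements measure that relocation. We will therefore use the customary illusion score.

For each participant, we will average the three ratings within each condition and subtract the left-model score from the right-model score. We will test these differences with a two-sided paired t-test at an alpha of 0.05, dividing their mean by its standard error. Participants missing either block will be excluded from this comparison.

We will report the mean difference, its 95% confidence interval and dz = t/√n. A reliably positive difference will indicate a stronger illusion with the matching hand.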